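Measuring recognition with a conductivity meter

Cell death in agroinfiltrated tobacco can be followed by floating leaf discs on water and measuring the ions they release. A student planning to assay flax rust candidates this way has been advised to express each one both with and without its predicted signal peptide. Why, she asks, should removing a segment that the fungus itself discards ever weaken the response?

The cause is unsettled: the predicted cut may remove residues the mature protein needs, or the shortened protein may accumulate poorly. The effect itself is established. A genuine rust effector can kill tobacco tissue at full length yet do little or nothing when trimmed, and in flax another can respond only when trimmed. A meter measures the same cell death as visual scoring and inherits the same false negatives. Collect discs for both forms, add staggered truncations for unusually long predictions, and retain candidates showing receptor-dependent leakage in any form.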